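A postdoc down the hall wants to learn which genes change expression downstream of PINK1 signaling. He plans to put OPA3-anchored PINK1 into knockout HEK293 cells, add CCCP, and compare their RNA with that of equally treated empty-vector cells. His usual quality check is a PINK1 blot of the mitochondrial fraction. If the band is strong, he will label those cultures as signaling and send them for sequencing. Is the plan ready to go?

No, because both groups could lack signaling. In Flp-In T-REx HEK293 cells, this fusion accumulates without detectably phosphorylating ubiquitin, even after depolarization. Results vary between labs, so he should blot phospho-Ser65 ubiquitin from his fusion beside wild type and kinase-inactive D384A, with and without CCCP. He should also include HSP60 residues 1–27 fused to intact PINK1 111–581, which activates about as well as wild type. Expect that construct to respond while the anchored one stays silent. He should then sequence the depolarized HSP60 cultures, qualifying each batch by phospho-ubiquitin.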